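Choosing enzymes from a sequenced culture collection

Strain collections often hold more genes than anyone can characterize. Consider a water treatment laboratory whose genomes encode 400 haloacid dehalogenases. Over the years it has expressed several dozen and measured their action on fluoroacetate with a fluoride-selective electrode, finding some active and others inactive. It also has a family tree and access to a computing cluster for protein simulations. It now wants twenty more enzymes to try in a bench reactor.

The old electrode records, paired with whole protein sequences, are the best guide available. It is tempting to simulate the candidates and keep those with snug halide pockets, since fluoride is a small ion. However, enzymes that cannot defluorinate have much the same pocket dimensions. Picking a promising branch also disappoints, because the two types are interspersed on the tree. Part of what distinguishes them lies away from the catalytic site, particularly in the C-terminal tail, although tail mobility is not an established predictor.

Begin by labeling each tested enzyme as a defluorinator or a confirmed negative. Where records are sparse, assay members of different sequence clusters first. Align tested and untested proteins with a structure-aware program, and resist tidying away the ragged ends. Discard columns that never vary, and convert the others into yes-or-no indicators for each residue.

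Next, train a 1,000-tree random forest. Use cross-validation to choose the splitting rule, node size and number of features per split, and assess it on repeated stratified 80/20 partitions. These tend to be optimistic, so leave out whole clusters as well, grouping any mutants with their parents. The benchmark is the label of the closest tested homolog. When neither predictor does well, spread the twenty choices widely across the family.

With a useful forest, sort by predicted probability. As working guides, above about 0.8 is promising and 0.5 or below is low priority. A second model restricted to the final 41 aligned positions offers a second opinion only. Take about sixteen diverse leaders and four from further down. Few predictions of this kind have been tested, and those four help reveal missed activity.

Finally, measure fluoride against matrix-matched standards, with parallel chloroacetate assays to show whether negative proteins work at all. Purify the hits, confirm them by ion chromatography, and update the model. Test the reactor's actual pollutant directly, since success on fluoroacetate does not imply cleavage of trifluoroacetate or longer perfluorinated acids.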